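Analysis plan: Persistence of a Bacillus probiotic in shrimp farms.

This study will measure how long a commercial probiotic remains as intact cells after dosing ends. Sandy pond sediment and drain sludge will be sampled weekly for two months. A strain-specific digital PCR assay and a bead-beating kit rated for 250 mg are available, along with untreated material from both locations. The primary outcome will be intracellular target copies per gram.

Separate cells before lysis, and decide for each material whether to return the solids. Even within kit capacity, solids can sacrifice more DNA than their attached cells deliver. Returning them may improve sludge recovery while almost eliminating sediment recovery.

Since findings elsewhere are mixed, we will spike untreated replicates with intact probiotic and gram-negative cells. After washing, a 500×g spin will remove solids and a 10,000×g spin will collect cells. We will extract each portion alone and both together, keeping buffers fixed. Wherever recombination recovers less than cells alone, solids will be processed separately.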